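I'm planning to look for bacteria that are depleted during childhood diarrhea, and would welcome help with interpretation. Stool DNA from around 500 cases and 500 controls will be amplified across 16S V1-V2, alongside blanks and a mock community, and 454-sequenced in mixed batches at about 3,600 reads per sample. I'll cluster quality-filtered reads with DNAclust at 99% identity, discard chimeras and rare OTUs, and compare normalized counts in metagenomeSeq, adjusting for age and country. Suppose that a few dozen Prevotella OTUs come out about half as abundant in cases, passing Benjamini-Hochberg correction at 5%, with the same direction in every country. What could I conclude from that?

My first thought is that 99% clustering of 454 reads can split one organism among many OTUs, through sequencing errors and differing 16S copies. That thins the counts and adds tests, so it could hide associations, especially for rare taxa. But these OTUs have already passed correction. To manufacture the result, splitting would have to differ systematically between cases and controls, which is unlikely in mixed batches. It mainly means that a few dozen OTUs may represent only a few species. Summing them at genus level would show the overall effect.

I also wonder whether other bacteria simply expanded and reduced Prevotella's share. With raw proportions, a halving would require newcomers to take about half the reads, which can happen in diarrhea. The cumulative sum scaling in metagenomeSeq dampens the influence of a few dominant OTUs, so this is less of a concern, although normalized counts remain relative. A claim about cells per gram would need qPCR or a spike-in.

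I would conclude that these Prevotella lineages are about half as abundant, relative to the rest of the stool community, in children with diarrhea, after adjustment for age and country. The agreement across countries makes this a credible association and a sound answer to the screening question. It does not establish that Prevotella protects children, since diarrhea or its treatment could cause the decline. Samples collected before illness would help settle that order.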